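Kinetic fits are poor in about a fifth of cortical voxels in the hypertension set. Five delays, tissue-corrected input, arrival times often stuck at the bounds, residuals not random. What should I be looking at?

Late arrival beyond what your delays or bounds allow is the likeliest cause in hypertension. Map which bound each failed voxel hits, and plot the average signal curve for each group.

1. Upper-bound hits in border zones, with signal still rising at the last delay, indicate late arrival. Widen the bound to around 2.5 to 3 s if your sampling supports it. If the rise is barely captured, you need longer delays.

2. Lower-bound hits near large arteries, with positive early residuals, suggest intravascular signal. Add an arterial component, as in BASIL, and then dispersion if residuals remain structured.

3. Failures where gray matter fraction is low implicate the tissue correction, which amplifies noise and can distort curves when applied separately at each delay. Refit uncorrected data as a quick test. If that helps, correct within the kinetic model or after fitting. If positive late residuals persist beside sulci, try including CSF in the correction, since labeled water lingers there and a two-tissue model assigns it mostly to gray matter. This may well be too small to explain the failed fits, so compare residuals both ways.

4. Failures that follow slices, or the same residual pattern everywhere, suggest timing errors. Verify delay order, label duration, 2D slice timing and whether the software expects delay or delay plus label duration. Check motion if only a few people are affected.

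Five delays support few free parameters, so fix T1 and use spatial priors, falling back on regional fits if necessary. Avoid simply discarding failed voxels, since that can remove the very hypertension effect you are studying.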